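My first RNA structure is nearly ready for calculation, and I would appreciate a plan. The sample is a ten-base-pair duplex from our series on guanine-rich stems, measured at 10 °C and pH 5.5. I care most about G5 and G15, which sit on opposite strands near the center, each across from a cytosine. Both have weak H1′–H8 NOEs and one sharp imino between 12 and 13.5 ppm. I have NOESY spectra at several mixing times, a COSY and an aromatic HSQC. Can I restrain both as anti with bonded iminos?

Yes, you can. Weak H1′–H8 peaks become unreliable when two guanines pair with each other, because they can interchange syn and anti conformations and broaden the peak that would give syn away. Each of yours faces a cytosine, and their sharp iminos fall in the Watson–Crick range. The standard interpretation holds, and there is no reason to buy a methylated strand.

1. Complete the assignments. Follow the aromatic-to-H1′ NOE walk along each strand, using the HSQC to resolve overlapping aromatic protons. Then trace the imino connections in water.

2. Confirm the partners. Each guanine imino should show cross peaks to the amino protons of its cytosine.

3. Calibrate the distances. Choose a short mixing time to limit spin diffusion, and average several resolved cytosine H5–H6 volumes to obtain V_ref. For a peak of volume V, the distance is 2.45 Å × (V_ref/V)^(1/6). Give weak or overlapping peaks wider bounds.

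4. Set the glycosidic torsions. An anti H1′–H8 separation is about 3.7 Å, which produces roughly a tenth of the reference volume. Restrain χ for G5 and G15 to the usual anti region, for example −160° ± 30°.

5. Add three hydrogen bonds per pair. These join guanine N1–H to cytosine N3, the guanine amino group to cytosine O2, and the cytosine amino group to guanine O6.

6. Define the sugars and backbone. Use C3′-endo where the H1′–H2′ COSY peak is very weak or absent, and apply loose A-form torsions where the sequential NOEs look regular. Leave the terminal residues more freedom, since helix ends fray.

7. Run simulated annealing from varied starting coordinates, and keep a single family of low-energy structures. Revisit the assignment and integration of any repeatedly violated restraint. You should end up with two ordinary G–C pairs within an A-form helix.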